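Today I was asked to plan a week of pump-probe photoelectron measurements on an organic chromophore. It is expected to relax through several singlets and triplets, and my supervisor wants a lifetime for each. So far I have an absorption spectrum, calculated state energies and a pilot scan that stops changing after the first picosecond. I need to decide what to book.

Photoelectron bands arise mostly when the probe ejects the promoted electron, leaving a cation with the same vacancy. If that cation lies too high, population can linger unseen, so my flat scan need not mean that relaxation has finished. Closer delay points would not help.

Before booking, I will match every state to its cation by orbital occupation, watching for triplets whose configuration no low singlet shares. I will subtract each ionization gap, at the excited geometry, from my probe energy. If little or nothing remains, I need an extreme-ultraviolet source or a transient absorption session.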